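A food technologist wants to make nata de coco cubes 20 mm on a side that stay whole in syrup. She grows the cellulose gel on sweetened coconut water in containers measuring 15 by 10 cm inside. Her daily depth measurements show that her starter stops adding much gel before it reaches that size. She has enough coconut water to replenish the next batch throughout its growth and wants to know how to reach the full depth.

**1. Most people would first try small daily top-ups. Why might that fail?**

Even 1 mm, here 15 mL, can submerge the floating gel. Fresh sheets form overhead without bonding, so the cubes fall apart.

**2. What should she do before feeding?**

She should secure food-grade stainless steel mesh at the original liquid level and let the first gel form within it.

**3. Which opening size should she choose?**

About 1 mm allows ingrowth and easy peeling, whereas 0.2 mm gives no attachment and 2 mm loses more gel. These sizes come from laboratory medium, so she should compare grip and losses at nearby sizes.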